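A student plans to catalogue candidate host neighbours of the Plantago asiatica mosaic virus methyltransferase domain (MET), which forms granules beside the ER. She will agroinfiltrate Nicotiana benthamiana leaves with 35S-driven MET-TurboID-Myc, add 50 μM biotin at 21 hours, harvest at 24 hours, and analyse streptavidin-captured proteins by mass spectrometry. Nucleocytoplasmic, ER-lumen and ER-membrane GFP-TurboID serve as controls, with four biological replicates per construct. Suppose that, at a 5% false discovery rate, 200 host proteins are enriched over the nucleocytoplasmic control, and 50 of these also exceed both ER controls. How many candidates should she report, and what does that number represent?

Let's draw two circles, one inside the other. The outer holds the 200 proteins labelled more by MET-TurboID than by the nucleocytoplasmic control. TurboID marks accessible proteins within roughly ten nanometres or so, and simply placing it beside the ER will favour many ordinary residents of that region. The inner circle holds the 50 that also exceed both ER controls. The membrane control does most of this filtering, provided its ligase faces the cytosol, because the luminal enzyme samples a separate compartment.

Now we should ask whether the fusion sits where MET normally does. TurboID adds about 35 kDa, which could disturb membrane association or granule assembly. To spoil the list, though, it would have to send a substantial share of the active fusion somewhere else. MET retains its own targeting sequence, the ligase carries no organelle address, and nothing described suggests rerouting. A little diffuse or cleaved ligase would label much the same proteins as the soluble control and largely drop out. Anti-Myc staining for granules beside the ER is a sensible confirmation, but we have no reason to discount the list.

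We might also worry about losing real partners among the other 150. A common ER protein could bind MET and still be labelled equally well by the membrane control. That may well apply to a few, but these comparisons cannot distinguish them from bystanders, so we keep them in a supplementary table without calling them disproved.

She should therefore report 50 candidates. They are host proteins preferentially labelled by the MET fusion over all three controls under these expression conditions, making them candidate neighbours of the isolated domain. Direct binding and a role in infection remain to be tested, and the 5% false discovery rate applies to the individual comparisons, not automatically to their overlap.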